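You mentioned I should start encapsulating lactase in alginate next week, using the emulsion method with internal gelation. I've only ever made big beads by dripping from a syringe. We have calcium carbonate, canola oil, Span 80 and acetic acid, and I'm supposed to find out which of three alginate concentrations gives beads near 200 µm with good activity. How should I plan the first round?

Try 1, 2 and 3% alginate, but first practice with enzyme-free 2% batches, adjusting from 500 rpm until you get roughly 200 µm. Then hold that speed and keep the same stirrer, bar and vessel, since changing them may shift bead size even at the same rpm.

Mix 10 mL of alginate containing lactase with 50 mg of fine calcium carbonate. Emulsify for 15 minutes in 50 mL of oil with 1% Span 80, add 10 mL of oil containing 90 µL of glacial acetic acid, and stir for 30 minutes. Collect into 50 mM calcium chloride and wash off the oil.

Run each concentration three times, sizing 100 beads and comparing activity with free enzyme. Avoid phosphate and citrate buffers, which dissolve the beads.

Check your lactase's source beforehand. Fungal enzyme tolerates the acid step, while yeast enzyme needs less acid, keeping the pH above 6.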